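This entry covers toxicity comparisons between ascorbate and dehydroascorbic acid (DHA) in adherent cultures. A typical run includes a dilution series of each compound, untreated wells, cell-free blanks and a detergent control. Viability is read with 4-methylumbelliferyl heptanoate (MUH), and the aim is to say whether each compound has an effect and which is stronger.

Confirm any flat DHA curve with sulforhodamine B (SRB) and cell counts before calling DHA nontoxic. MUH reports esterase activity and can miss a protein reduction of up to about half, even when it detects ascorbate's toxicity correctly.

1. Prepare separate 24- and 48-hour plates, because fixation ends the culture and effects may sharpen later.
2. Read MUH, wash twice in cold PBS, and fix with 10% trichloroacetic acid (30 minutes, 4 °C). Reusing the wells makes both measurements describe the same cells.
3. Rinse with water, dry, and add 0.4% SRB in 1% acetic acid for 10–30 minutes to label protein.
4. Remove unbound dye with 1% acetic acid, dry, and solubilize in 10 mM Tris base. Read at 520 nm, subtracting 620 nm to remove background.
5. Report both assays as blank-corrected percentages of control, alongside counts from parallel wells. Trust a joint fall in SRB and counts, since neither depends on esterases.

The discrepancy is known from only a few glioblastoma lines. MUH alone is acceptable once it matches counts for your cells, compound and doses.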